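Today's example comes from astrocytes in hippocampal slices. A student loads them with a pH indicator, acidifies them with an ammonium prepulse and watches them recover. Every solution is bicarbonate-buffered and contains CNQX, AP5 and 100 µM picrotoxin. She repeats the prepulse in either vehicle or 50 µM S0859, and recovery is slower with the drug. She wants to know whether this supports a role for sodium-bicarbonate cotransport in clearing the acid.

Now, when should S0859 in brain tissue worry you? It should worry you whenever the measurement depends on GABA-A receptors. At this concentration, at least in culture, the drug can abolish their responses within minutes while sparing glutamatergic currents. Had she been following glial signals driven by an intact circuit, lost inhibition could have passed for a transporter effect. She would have needed to exclude receptor block and confirm the result independently.

But look at her bath. Picrotoxin has blocked those receptors from the first baseline onward, and she supplies the acid load herself. There is no GABA-A response left for S0859 to remove, so she can use the ordinary analysis.

She calibrates the indicator and measures each recovery slope at the same intracellular pH, because transport and buffering both vary with pH. For each slice, she divides the second slope by the first. She then compares those ratios between drug and vehicle, which allows for rundown. A lower ratio with S0859 supports a cotransporter contribution to recovery, and that is what she should report.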